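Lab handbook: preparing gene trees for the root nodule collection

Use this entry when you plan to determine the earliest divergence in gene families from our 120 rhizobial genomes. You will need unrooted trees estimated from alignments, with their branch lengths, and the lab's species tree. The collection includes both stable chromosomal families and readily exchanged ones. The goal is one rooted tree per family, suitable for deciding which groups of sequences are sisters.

1. Set loss/duplication/transfer costs to 1/2/5 for parsimonious reconciliation. In simulated prokaryotic families, this locates roots better than the default 1/2/3.

2. Never reduce the transfer cost for mobile genes. The benefit of a higher cost holds even when transfer is very common.

3. Send heavily transferred families to minimal ancestor deviation (MAD), which seeks the root most consistent with a clock. Heavy transfer forces reconciliation roots toward the tips, and the higher cost barely corrects this in real bacterial families. Send moderately transferred families too, because our trees are reconstructed.

4. If you cannot judge the amount of transfer, root the widely distributed families both ways. Choose a trusted, reasonably balanced deepest species split that transfers rarely cross, and count how often each method recovers it. Near-tip reconciliation roots where MAD recovers that split suggest that our data are affected.

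5. Confirm that the species tree is trustworthy, since reconciliation's advantage is known from simulations in which that tree was correct. Then keep the 1/2/5 roots for families with few events, as gene tree error alone is no reason to discard them.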